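When does "no response" mean "cannot respond"?

Clusters of the enzyme CaMKII are detected by spinning them into a pellet. The spin that collects the alpha form leaves most beta clusters suspended, probably because they are smaller or looser. Beta seems unable to cluster until it is spun harder.

Mouse neurons can be labelled using a dilute driver vector that switches on a fluorescent partner. A dilution suited to the hippocampus can leave cerebellar Purkinje cells dark, probably because their switch needs more driver. Both tests inherit a strength too low for their new target.

**Exercise**

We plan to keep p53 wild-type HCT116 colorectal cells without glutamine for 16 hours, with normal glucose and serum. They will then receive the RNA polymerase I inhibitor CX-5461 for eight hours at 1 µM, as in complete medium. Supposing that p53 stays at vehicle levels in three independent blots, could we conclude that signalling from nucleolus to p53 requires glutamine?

**Solution**

A setting from one condition is being used to judge another. If the threshold has risen, an intact system will look dead. The dose corresponds to the spin or dilution, and deprived cells to beta clusters or Purkinje cells, so we risk declaring a pathway blocked without having triggered it.

Without glutamine, 1 µM can fail even to lower pre-rRNA, the polymerase's product. The reason is unknown, and cells still make uL5 and uL18, the proteins that relay the stress to p53. About 10 µM can restore both responses. Compare vehicle, 1 and 10 µM in both media, measuring pre-rRNA and p53 against each medium's own vehicle. Investigate a downstream block only if pre-rRNA falls while p53 stays flat.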